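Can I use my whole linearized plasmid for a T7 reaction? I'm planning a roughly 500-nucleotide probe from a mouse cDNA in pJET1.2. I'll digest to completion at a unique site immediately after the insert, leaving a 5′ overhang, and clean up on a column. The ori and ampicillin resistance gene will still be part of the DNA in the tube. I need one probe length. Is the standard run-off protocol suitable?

Yes. The backbone becomes a concern when T7 transcribes across the replication origin, because some transcripts can end inside it and give you a second, shorter RNA. What counts is the stretch between the promoter and the cut. Your complete digest ends that stretch right after the insert, so the polymerase runs off without reaching the origin. Having the origin elsewhere on the same molecule doesn't call for a redesign, and you needn't remove it. Use the whole linearized plasmid and follow your standard protocol.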